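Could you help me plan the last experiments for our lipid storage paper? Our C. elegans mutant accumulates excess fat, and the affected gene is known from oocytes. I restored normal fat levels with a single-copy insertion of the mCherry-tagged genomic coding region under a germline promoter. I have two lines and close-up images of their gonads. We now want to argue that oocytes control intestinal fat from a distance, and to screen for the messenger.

Your rescue uses the genomic coding region, so its native introns came along. They could drive intestinal expression, possibly through GATA-factor sites. The protein might then correct fat locally, leaving no messenger to find. How often this happens is unknown, so check before screening.

First, scan both intron strands for those sites, treating hits as leads because short motifs are common by chance. Whatever you find, image whole animals from both lines with long exposures. Subtract the mean gut intensity of identically imaged, age-matched untagged worms, including mutants, since altered metabolism may change autofluorescence. An mCherry-specific excess beyond control variation in both lines is probably real. Look for transgene RNA in the gut to distinguish local production from uptake.

The decisive step is to remove any gut expression and repeat the rescue. Insert a cDNA version with synthetic introns at the same locus, and verify comparable oocyte signal with no intestinal excess. If gut signal persists, examine the promoter, UTRs and insertion site. Start the screen only if a verified germline-restricted version still restores fat levels.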